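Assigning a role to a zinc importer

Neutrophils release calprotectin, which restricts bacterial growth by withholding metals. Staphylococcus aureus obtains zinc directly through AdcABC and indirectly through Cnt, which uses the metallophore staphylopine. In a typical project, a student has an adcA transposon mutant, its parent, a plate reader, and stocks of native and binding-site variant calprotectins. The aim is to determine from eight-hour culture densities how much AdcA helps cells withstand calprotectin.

Use native, wild-type protein for this measurement. Although the zinc-only variant looks more specific, it leaves manganese and ferrous iron in circulation, where they apparently hamper zinc capture through staphylopine. Dependence on AdcA can thus increase even as the protein's zinc capacity halves, creating a defect absent under native calprotectin. Treat each variant as a separate metal environment.

Prepare 38% tryptic soy broth in buffer with about 2 mM calcium and 1 µM each of added manganese and zinc. Avoid surplus manganese, which could cause the same distortion. Select doses ranging from no effect to strong inhibition of the parent. After blank subtraction, express each strain's density as a fraction, R, of its protein-free control. The defect at each dose is 1 − R(mutant)/R(parent).

An absent defect may reflect overlapping functions, which are revealed when an adcA cnt double mutant grows worse than either single mutant. Support for the variant effect is limited, and its mechanism is unproven. Check it locally by comparing both single-site variants at equal concentration.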